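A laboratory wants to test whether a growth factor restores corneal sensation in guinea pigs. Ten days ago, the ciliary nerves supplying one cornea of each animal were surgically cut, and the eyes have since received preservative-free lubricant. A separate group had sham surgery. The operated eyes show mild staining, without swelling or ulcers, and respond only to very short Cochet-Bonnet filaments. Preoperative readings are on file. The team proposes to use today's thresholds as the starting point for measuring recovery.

The usual approach is to read a weak blink response as lost nerve function and start treatment from there. Its weakness is that a filament cannot reveal why an eye is unresponsive. Whether that matters follows from how the reading arises.

A shorter filament takes more force to bend. A blink requires that force to excite corneal endings and the signal to travel along intact nerves. A short threshold length can therefore reflect either an interrupted pathway or endings temporarily impaired by surface injury.

The second possibility matters in guinea pigs continuously given 0.2% benzalkonium chloride plus scopolamine. Their numbness around day 10 gives way to hypersensitivity by about day 21 despite further dosing, so it cannot be taken as lasting denervation.

Here the nerves were cut, the lubricant contains no preservative, and there is no edema or ulceration. The chemical cause of that reversal is absent, and the loss of sensation is the intended lesion. The ordinary design follows.

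1. Examine each cornea and record spontaneous blinking before any contact. Maintain veterinary monitoring, since insensitive eyes are easily damaged.
2. Touch the central cornea with the filament at 60 mm. Reduce the length in 5 mm steps until two of three touches evoke a blink, and record that length as today's baseline.
3. Confirm the deficit against preoperative and sham values.
4. Randomize animals now to growth factor or vehicle, balancing baseline lengths.
5. Retest all groups on the same days with a masked observer. For each animal, calculate recovery as the follow-up length minus the baseline length.
6. Subtract mean recovery with vehicle from mean recovery with growth factor. Cut nerves can regrow unaided, and this subtraction accounts for that.

The resulting difference estimates the sensation restored by treatment, and day 10 is a sound starting point.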